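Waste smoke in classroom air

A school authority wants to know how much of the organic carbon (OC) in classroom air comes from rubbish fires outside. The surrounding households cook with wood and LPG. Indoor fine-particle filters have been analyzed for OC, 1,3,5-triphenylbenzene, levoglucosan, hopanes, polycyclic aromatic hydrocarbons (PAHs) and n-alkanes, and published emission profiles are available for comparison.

Fit a chemical mass balance that includes LPG, substituting a natural gas profile if necessary. Although gas lacks a unique tracer and may supply only 1–2% of OC, it can carry substantial PAHs. Omit it, and rubbish burning can inherit those PAHs and grow by roughly half. Triphenylbenzene, one weighted constraint among many, cannot prevent this. Unapportioned OC may shrink while fit statistics hardly move, so the error looks like progress. Evidence for the size of this shift is limited, so measure it by rerunning without gas, keeping gas in the reported base case.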